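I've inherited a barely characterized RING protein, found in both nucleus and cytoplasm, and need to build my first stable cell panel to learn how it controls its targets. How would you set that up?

I would make doxycycline-inducible lentiviral pools carrying empty vector, wild type and a ligase-defective mutant, in a line that normally expresses the protein. Induction lets you catch early effects before cells adapt, and pools avoid clonal quirks.

- For the mutant, disrupt E2 binding at the conserved hydrophobic residue equivalent to BRCA1 I26, chosen using an alignment and a predicted structure. A zinc-binding cysteine mutant is a useful second, but can unfold the domain.
- Use a small FLAG or HA tag at the end away from the RING, and confirm that both compartments still stain.
- Transduce at an MOI near 0.3 and select using a kill curve, typically 1 to 2 µg/mL puromycin. Make two independent sets, verify their sequences and freeze them early.
- Titrate doxycycline from 10 to 1,000 ng/mL in tetracycline-free serum, aiming for matched, near-endogenous expression. Treat the vector cells too.

Collect protein and RNA together from the first experiment, at about 0, 4, 8, 24 and 48 hours. A partly nuclear ligase could lower a protein by acting on chromatin or a transcription factor, so a drop seen only with wild type does not establish degradation. If you have no targets yet, run proteomics and RNA-seq at one early and one late point.

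When a target's mRNA changes, follow up with intronic qPCR to test transcription. When only its protein falls, measure half-life and inhibitor rescue, then binding and ubiquitination under denaturing conditions. An unchanged half-life would send you toward translation. Ubiquitin can also alter location or activity without changing abundance, which makes diGly proteomics a good next step if levels stay flat.

If endogenous expression is high, build the panel in a knockout with guide-resistant constructs, since many RING proteins dimerize and the native copy can confuse the mutant's phenotype. If the gene is essential, an endogenous degron tag is better. Save versions with added nuclear import or export signals until you have a reliable readout.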